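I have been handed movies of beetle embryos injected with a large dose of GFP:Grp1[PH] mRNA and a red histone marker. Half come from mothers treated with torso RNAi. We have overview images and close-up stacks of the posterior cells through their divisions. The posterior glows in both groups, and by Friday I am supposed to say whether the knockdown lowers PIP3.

I can't trust that glow. In flies, this sensor, strongly expressed, can stay polar and even spread without Torso, perhaps by binding other lipids, though that is untested. Regional brightness could therefore hide a decrease.

I'll segment individual cells, divide mean membrane intensity by mean cytoplasmic intensity, and average within each embryo per frame. Then I'll align the curves on metaphase, because the decrease in fly pole buds can show at cycle 10 metaphase yet be missed minutes earlier. Beetles may differ, so a separate pilot will set my test time.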